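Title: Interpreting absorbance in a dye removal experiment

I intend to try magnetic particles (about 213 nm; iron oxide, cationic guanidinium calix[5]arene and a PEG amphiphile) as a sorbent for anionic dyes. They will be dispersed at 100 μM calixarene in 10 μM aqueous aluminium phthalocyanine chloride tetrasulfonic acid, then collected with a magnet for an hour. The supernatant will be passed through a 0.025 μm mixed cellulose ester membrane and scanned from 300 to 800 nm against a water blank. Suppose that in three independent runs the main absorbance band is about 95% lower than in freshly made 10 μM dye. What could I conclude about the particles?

The treated sample differs from fresh dye in having been filtered as well as exposed to particles, and a water blank cannot cancel filtration losses. To explain the result, however, the membrane would have to remove nearly all the dye. The molecule is roughly 2 nm across, far below the 25 nm pores, and its four sulfonates and axially coordinated aluminium discourage aggregation. Mixed cellulose ester is also negatively charged in water, which disfavours adsorption. A small loss is plausible, but 95% is unlikely. Even a 20% filter loss would leave the particles responsible for about 94% removal.

Another possibility is that calixarene shed from the particles binds dye in solution and weakens its band. However, this amphiphile should remain largely in assemblies that the magnet or membrane removes. Soluble complexes would also generally give a shifted or broadened spectrum, visible in the full scan, rather than almost no absorption.

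The reasonable conclusion is that the particles are an effective sorbent, removing about 95% of this dye under these conditions, consistent with a tenfold excess of cationic host binding a tetra-anion. The figure describes magnetic collection and filtration together, and does not establish maximum capacity or performance with other dyes. Filtering particle-free dye would refine the percentage but is unlikely to change the conclusion.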